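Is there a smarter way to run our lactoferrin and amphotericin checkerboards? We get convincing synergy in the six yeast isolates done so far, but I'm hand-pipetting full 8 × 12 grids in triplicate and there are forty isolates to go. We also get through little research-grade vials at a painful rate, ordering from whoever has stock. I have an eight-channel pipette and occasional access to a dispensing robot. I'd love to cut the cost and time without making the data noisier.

Buy one bulk lot of lactoferrin first, because switching suppliers adds both cost and noise. Food-grade bovine powder with stated purity and iron saturation is far cheaper. Those figures won't guarantee a match, since MICs can differ roughly tenfold even between low-iron products, possibly because some contain more antifungal fragments. Check a sample for both MIC and synergy against two finished isolates before committing, then freeze single-use aliquots. If results shift, recentre the dilutions and repeat all six.

Next, prepare both dilution series at four times final strength in deep-well blocks and use your robot sessions to dispense 50 µl of each per well. The eight-channel also works for this. Seal the plates and store them dark at −70 °C or below, after confirming that frozen matches fresh. Test days then need only 100 µl of double-strength inoculum per well.

Run duplicates on separate days, with a QC strain, adding a third only for disagreements or FIC indices near 0.5. If your MICs cluster tightly, two 8 × 6 grids per plate cut 120 plates to about 40.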